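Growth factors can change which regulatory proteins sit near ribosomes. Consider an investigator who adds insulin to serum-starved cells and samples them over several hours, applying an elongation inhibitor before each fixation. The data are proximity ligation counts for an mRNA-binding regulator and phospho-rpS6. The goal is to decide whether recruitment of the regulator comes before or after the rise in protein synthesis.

First establish that the inhibitor leaves the signal where it would be without any drug. At early and late time points, compare vehicle with cycloheximide at 100 µg/ml for 15 minutes at 37 °C, and fix without delay. Using knockdown cells for background, calculate

R = (treated − background)/(vehicle − background).

Proceed when R is about one and the ratio of phosphorylated to total eIF2α matches that of the corresponding vehicle culture. If either test fails, use less drug, a shorter exposure or fixation alone.

A firmer block may seem to promise a sharper snapshot. However, emetine, or cycloheximide at 200 µg/ml for an hour, can diminish a regulator's signal and bring on eIF2α phosphorylation, the mark of halted initiation. Early recruitment could then fall below detection and appear to follow the rise in synthesis.

Before ordering the events, also measure the regulator and phosphorylated and total rpS6. Insulin increases rpS6 phosphorylation, which can alter counts without recruitment. The suggested dose is only a starting point, as it derives from a single protein.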